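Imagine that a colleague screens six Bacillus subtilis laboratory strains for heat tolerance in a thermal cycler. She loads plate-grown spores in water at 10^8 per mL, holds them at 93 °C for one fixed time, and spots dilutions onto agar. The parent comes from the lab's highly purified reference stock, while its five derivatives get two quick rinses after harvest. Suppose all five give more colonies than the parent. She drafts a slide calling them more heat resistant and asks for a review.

The slide's claim does not yet follow, because the parent and its derivatives received different cleanup. In dense aqueous suspension at 90–93 °C, crude plate-grown B. subtilis spores die more slowly than purified spores of the same harvest. A PCR tube provides those conditions just as a tube in a water bath does, and slower killing appears in a fixed-time screen as extra colonies. More replicate wells would simply repeat the unequal comparison.

The most useful control is the parent itself, prepared both ways. She should proceed as follows.

1. Grow two separate plate harvests of the parent. Give half of each the two quick rinses and the other half the full reference purification, and record the details.
2. Equalize viable counts, time in storage and any preheating, so that these do not vary along with cleanup.
3. Run both halves together in the cycler at 93 °C, in the same water and volume. Withdraw and chill tubes at a series of times, then count survivors.
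4. Follow the curves down to the reduction that the screen is meant to assess, and read off the times. One endpoint or an extrapolated tenfold kill time can miss a bend.

This takes several days, with about a week more for full purification. Microscopy and supernatant absorbance at 280 nm can document the difference in cleanliness, but neither is an established predictor of kill time.

If the parent's two curves agree closely compared with the claimed strain gap, she can use one parent curve across that range of purity. If they separate beyond replicate variation, the first remedy to try is repeating the screen with one cleanup for all six strains. If the harvests conflict, she should compare against the slower parent curve while testing more.

For now, she should withhold the slide, and report a derivative as more resistant only if it outlasts a parent prepared the same way.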